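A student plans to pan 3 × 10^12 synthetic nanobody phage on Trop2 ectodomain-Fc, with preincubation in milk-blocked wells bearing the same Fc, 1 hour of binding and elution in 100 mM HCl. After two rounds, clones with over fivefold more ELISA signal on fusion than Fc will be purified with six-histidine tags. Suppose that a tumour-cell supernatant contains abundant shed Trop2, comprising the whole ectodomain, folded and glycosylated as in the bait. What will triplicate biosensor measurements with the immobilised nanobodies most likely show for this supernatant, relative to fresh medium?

The outcome depends on whether the selected nanobodies recognise free Trop2, and on what else distinguishes the two liquids. Fc depletion and the fivefold ELISA criterion should favour ectodomain binders. Some clones could recognise the fusion junction or protein distorted by adsorption, or bind well only to a multivalent surface. However, nearly all would have to do so to abolish detection. The folded ectodomain offers far more surface than the junction, the shed protein retains those epitopes, and its abundance should give appreciable occupancy even at modest affinity.

Fresh medium is an imperfect blank. Cells consume nutrients, release lactate and proteins, and shift the pH, so bulk refractive index and nonspecific adsorption need not cancel on subtraction. In surface plasmon resonance, the bulk difference could rival a specific signal during injection, but it appears as a rapid step and disappears on returning to buffer. Adsorption can persist, although any serum present in both media will usually supply most of the protein. These effects could make a weak clone look positive, but are unlikely to conceal capture of an abundant antigen considerably heavier than the nanobody.

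If immobilisation uses the histidine tags on nickel, medium components could also displace nanobody unequally in the two samples. Reversing the result would require substantial loss, which is unlikely during a short exposure and would show as a falling baseline. Covalent coupling avoids it.

The most likely result is therefore a reproducibly higher binding response for the supernatant than for fresh medium with most of the nanobodies, varying in size between clones. The signal should build during association and decay during washing, reflecting capture of shed Trop2. Subtracting an irrelevant-nanobody surface exposed to the same supernatant would remove most of the matrix contribution, and Trop2-depleted supernatant would confirm the assignment.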